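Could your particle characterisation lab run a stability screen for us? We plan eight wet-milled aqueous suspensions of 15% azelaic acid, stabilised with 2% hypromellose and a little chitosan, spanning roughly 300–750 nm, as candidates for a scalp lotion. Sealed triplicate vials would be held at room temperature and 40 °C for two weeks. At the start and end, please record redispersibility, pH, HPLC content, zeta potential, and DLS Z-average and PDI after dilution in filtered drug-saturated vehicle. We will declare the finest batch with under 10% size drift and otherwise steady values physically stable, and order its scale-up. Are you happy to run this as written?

Most of this looks sound. Diluting in saturated vehicle should stop the particles dissolving during measurement, provided we match its temperature and use its actual viscosity. Your pH and zeta readings should catch changes in the chitosan coating, and redispersibility should catch caking.

What gives me pause is using DLS drift as the deciding test. That works best for nearly insoluble drugs whose particles stay within the instrument's range. Azelaic acid dissolves at roughly 2 g/L in water at room temperature, and considerably more when warm. That is ample to carry material from fine particles to growing crystals, especially at 40 °C and during subsequent cooling. Hypromellose may slow this, but I would not assume it prevents it.

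If all the particles grew gradually, DLS would see it. But a few could instead become needles or plates many micrometres long, which settle out of the beam or are missed in a tiny diluted sample. The remaining fines could then give almost the same Z-average and PDI while representing less and less of the drug. Total HPLC content would be unchanged, as could pH and zeta potential, and loose crystals may redisperse perfectly well. Your rule also favours the finest batch, which has the strongest driving force for this transfer.

I cannot say that it will happen within two weeks, but I think the risk of a false pass is substantial enough to change the acceptance rule. We would be happy to run the screen with one addition: polarised light microscopy of the undiluted, thoroughly mixed suspension, including any sediment, at the start and end for both temperatures. Scale up the finest batch that meets your existing criteria and also shows no new or growing population of coarse crystals.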